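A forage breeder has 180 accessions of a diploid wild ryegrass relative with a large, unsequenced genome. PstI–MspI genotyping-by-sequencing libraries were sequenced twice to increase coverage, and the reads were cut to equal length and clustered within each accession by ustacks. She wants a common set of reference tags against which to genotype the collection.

The natural first move is cstacks, yet it can lose most shared tags without warning. Consider how the data arise. Each locus yields true alleles plus erroneous copies, which multiply with depth. That may make deep loci look repetitive, although this explanation is unproven.

Within an accession, ustacks has already reduced each locus to one consensus. Across accessions, these consensuses differ by a few bases, just as reads do, so the same program can cluster them. Give each a unique, accession-labelled name and pool them as FASTQ with uniform high qualities. One record now stands for an entire locus, which dictates `-m 1`. Diverse material suggests `-M 2 -N 4`.

Presence then equals distinct accessions in a cluster divided by 180, so a 50% threshold requires 90.

Some alleles will survive as separate tags. Each would attract its own reads, turning one heterozygote into two apparent homozygotes. Therefore, compare the survivors with blastn and keep one per group at 98% identity or higher before running Bowtie 2 and GATK.

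Evidence is limited and predates current software, so subsample your reads and check that shared tags climb to a plateau.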